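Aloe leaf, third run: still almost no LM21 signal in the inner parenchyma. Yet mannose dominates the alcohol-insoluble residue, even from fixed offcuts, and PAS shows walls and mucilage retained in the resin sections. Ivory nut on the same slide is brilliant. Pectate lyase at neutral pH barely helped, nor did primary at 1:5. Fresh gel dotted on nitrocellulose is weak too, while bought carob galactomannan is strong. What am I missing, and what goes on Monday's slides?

You're most likely missing a deacetylation step. Aloe's main mannan, acemannan, is heavily acetylated, which hinders LM21 binding, whereas ivory nut and carob mannans have essentially no acetyl groups. The weak fresh gel dot fits, since it has seen neither fixative nor resin.

Before Monday, incubate some gel in 0.1 M NaOH for an hour, neutralize, and dot it beside equally diluted untreated gel and carob. Don't spin it first, because deacetylated mannan can precipitate. A large gain in signal would all but settle it.

On Monday, put serial sections on adhesive slides, since alkali can lift them, and compare these at room temperature:

- Leave one in buffer as your baseline.
- Treat one with 0.1 M NaOH for 30 to 60 minutes. This is my best bet.
- Give one 0.1 M sodium carbonate, about pH 11.4, for two hours as a gentler alternative.
- Follow NaOH with pectate lyase at 10 µg/mL for two hours, in 50 mM CAPS with 2 mM calcium chloride at pH 10 if yours is the usual alkaline enzyme.
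- Run one with NaOH but no primary, to check for changed background.

Rinse well in PBS until neutral, block, and use LM21 at 1:10. Keep ivory nut on each slide and image all the aloe at one exposure. Stain a spare alkali-treated section with PAS to check that the mucilage stayed put.

If alkali alone restores labeling, acetylation is the likely explanation. Any further gain with lyase points to pectin masking as well, which your earlier test could have missed because the enzyme works poorly at neutral pH and on methyl-esterified pectin.

If the dots improve but the sections don't, try 1 M KOH for an hour, then wax or cryosections for better access. If the dots stay weak too, the mannan may be washing off the membrane, so compare treated and untreated gel by ELISA, with an endo-mannanase digest after alkali to confirm specificity.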